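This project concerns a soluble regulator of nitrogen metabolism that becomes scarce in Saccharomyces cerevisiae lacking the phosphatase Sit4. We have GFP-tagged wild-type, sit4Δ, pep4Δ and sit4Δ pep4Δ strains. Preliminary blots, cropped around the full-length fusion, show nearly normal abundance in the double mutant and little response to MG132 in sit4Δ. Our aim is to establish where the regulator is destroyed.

The primary outcome will be the location of the recovered protein. Abundance cannot settle the question, since losing vacuolar proteolysis might change amino acid pools and TORC1 activity, removing the trigger for degradation elsewhere. How often this happens is unknown.

1. We will stain all four strains with CMAC and quantify vacuolar and cytoplasmic GFP separately, cell by cell, in independent cultures.
2. On uncropped blots, we will calculate free GFP / (free GFP + full-length fusion), using the band near 27 kDa. Delivery predicts a rise in sit4Δ and a fall without Pep4. Mup1-GFP after methionine addition will be the positive control.
3. We will compare mobility with and without phosphatase treatment. Reduced phosphorylation after PEP4 deletion will suggest an upstream effect.
4. We will validate MG132 on a known proteasome substrate and check for continued decay in the double mutant by cycloheximide chase. Untreated samples will be included because cycloheximide activates TORC1.

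We will claim vacuolar degradation only if vacuolar accumulation and Pep4-dependent GFP release accompany rescue. If recovery is cytoplasmic, we will report possibly indirect Pep4 dependence and leave the site unresolved.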